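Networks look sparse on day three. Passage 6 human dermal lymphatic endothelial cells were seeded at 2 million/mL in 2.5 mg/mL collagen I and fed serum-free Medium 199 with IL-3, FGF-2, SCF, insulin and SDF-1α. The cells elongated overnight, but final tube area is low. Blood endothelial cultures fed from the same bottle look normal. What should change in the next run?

Add 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin to that medium, starting directly after polymerization and again at the 48-hour change. Factors sufficient for blood endothelium give lymphatic cells largely lumenless cords that appear to regress, and these compounds are meant to counter that early. Look for branching tubes with clear lumens between days two and three. VEGF-C and phorbol ester are unnecessary. Evidence is limited to one laboratory, so keep unsupplemented wells and inspect both sets in CD31-stained confocal cross-sections.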